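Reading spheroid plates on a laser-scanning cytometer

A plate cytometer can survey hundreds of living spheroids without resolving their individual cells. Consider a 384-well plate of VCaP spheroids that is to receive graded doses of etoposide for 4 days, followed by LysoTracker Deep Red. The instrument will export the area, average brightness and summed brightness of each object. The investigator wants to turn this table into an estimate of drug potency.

Summed brightness comes mainly from dye in a spheroid's outer layers, and it also depends on spheroid size. Although LysoTrackers are associated with cell damage, this sum decreases with dose in VCaP after 4 days and generally parallels ATP. Searching for an increase would therefore miss the response, and average brightness is a different quantity.

Stain a treated pilot plate with 20 nM dye for about 8 hours, scan it, and then measure each well's ATP. Where the curves agree, fit the declining sum for potency, and describe it as reduced viability signal without assuming cell death.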